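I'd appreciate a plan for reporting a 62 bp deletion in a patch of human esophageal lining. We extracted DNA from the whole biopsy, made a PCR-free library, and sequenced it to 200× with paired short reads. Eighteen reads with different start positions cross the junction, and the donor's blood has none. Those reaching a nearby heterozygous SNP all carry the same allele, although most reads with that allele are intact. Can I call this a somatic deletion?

Run the ordinary mosaic variant checks against the matched blood, and call the deletion if it passes. Confirm that the junction reads map uniquely, occur on both strands, and agree on the breakpoint, and that blood is well covered at the site.

Intact reads on the deletion's haplotype need special handling when the DNA was amplified from one cell. That cell has a single copy of the haplotype, so such reads suggest either an amplification chimera or a misaligned deletion read. There, one tolerates a single exception and fits a support threshold for each cell.

Your library came directly from a whole biopsy. It never underwent whole-genome amplification, and cells without the deletion contribute truly intact copies of the same chromosome. Your pattern is exactly what mosaicism predicts, so put no limit on those reads.

Realign local reads to the deleted and intact sequences, then report the deletion allele fraction with a binomial confidence interval. For a heterozygous event in a diploid region, twice that fraction approximates the share of cells affected. Junction-specific digital PCR can provide independent confirmation.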